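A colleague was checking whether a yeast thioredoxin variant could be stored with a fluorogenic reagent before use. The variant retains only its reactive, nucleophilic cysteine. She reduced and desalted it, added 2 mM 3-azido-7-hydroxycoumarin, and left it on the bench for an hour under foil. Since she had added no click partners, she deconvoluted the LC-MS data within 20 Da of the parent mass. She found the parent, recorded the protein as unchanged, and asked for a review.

Intact spectra of a reactive thiol protein exposed to millimolar aryl-type azide can contain two new species, even without copper or alkyne. Her window excludes both. Thiol attack releases nitrogen and leaves a sulfenamide, here at 203.16 − 28.01 = +175.15 Da. Sulfur loss appears at −32.06 Da, possibly through breakdown of that adduct in the instrument. She should reprocess from about −100 to +400 Da and compare with vehicle-only and thiol-blocked samples. The extent cannot be predicted for this protein, but finding some parent does not show that the sample is unchanged.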